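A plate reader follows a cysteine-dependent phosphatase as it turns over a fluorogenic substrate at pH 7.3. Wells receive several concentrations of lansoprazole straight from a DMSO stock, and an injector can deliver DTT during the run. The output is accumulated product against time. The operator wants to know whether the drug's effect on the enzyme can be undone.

Each trace records the accumulated work of the enzyme that is still active, so while substrate is plentiful, its slope gives the activity A. Excess drug at concentration I removes active enzyme at the rate dA/dt = −k₂IA. Hence A(t) = A₀exp(−kt), where k = k₂I.

DTT can do two things. It can consume reactive drug, and it can free modified enzyme with a rate constant r. Once the drug is quenched, dA/dt = r(A₀ − A). For the disulfide formed by acid-activated drug, r is positive and activity climbs. Unacidified drug, however, can leave an adduct that DTT cannot cleave, probably with the cysteine sulfur bonded to benzimidazole C2. Then r is zero and A stays constant. Such a well still outperforms a DTT-free well, so an endpoint comparison would mistake protection for recovery.

The procedure follows from this.

1. Run unacidified and acid-activated drug at the same final pH. Fit k at each concentration, and take k₂ from the slope of k against I.

2. Inject DTT to 5 mM at roughly 75%, 50% and 20% activity, keeping DTT-free controls. Normalize to drug-free wells given the same injection. Reversal requires the trace to become steeper than it was at injection.

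3. In a larger reaction, count thiols before and after 15 minutes with DTT. Spin, desalt, remeasure protein and add Ellman's reagent in SDS. Thiols per monomer equal ΔA412/(13,600 × molar monomer concentration) for a 1 cm path.

4. Infer a likely disulfide if activity and thiols return, structural damage if only thiols return, and a resistant adduct if neither does.

5. Check folding and assembly by circular dichroism and size exclusion. Search tandem mass spectra of reduced protein for benzimidazole-only and two-ring adducts.

The C2 linkage is tentative and may not apply to every protein, so also reduce under denaturing conditions to expose any buried disulfide.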